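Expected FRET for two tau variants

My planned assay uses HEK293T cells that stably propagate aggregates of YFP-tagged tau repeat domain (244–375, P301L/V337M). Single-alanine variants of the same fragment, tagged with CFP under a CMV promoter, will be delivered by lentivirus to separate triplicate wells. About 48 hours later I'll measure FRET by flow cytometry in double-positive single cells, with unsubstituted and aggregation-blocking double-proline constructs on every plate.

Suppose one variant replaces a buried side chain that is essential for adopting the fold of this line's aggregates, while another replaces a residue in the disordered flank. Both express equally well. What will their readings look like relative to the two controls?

The buried-site variant should give low FRET, near the double-proline control, and the flank variant should give high FRET, near the unsubstituted control. The signal arises when CFP-tagged monomers join YFP-tagged fibrils, bringing the fluorophores within a few nanometres. Losing a side chain essential to the templated fold prevents efficient incorporation, whereas changing a disordered residue leaves the core packing intact.

Could CMV-driven expression make the variants nucleate their own aggregates and give a misleading signal? To rescue the buried-site reading, new aggregates would have to form in many cells within 48 hours, adopt a different fold that tolerates the substitution, and recruit substantial YFP-tagged tau, since CFP-only aggregates would give no CFP-to-YFP FRET. That is unlikely here. This repeat-domain fragment generally stays soluble in HEK293T cells unless seeded, and lentiviral expression takes up part of the 48 hours just getting started. Meanwhile, the cells already contain abundant fibrils that capture compatible monomers without a nucleation delay and hold much of the YFP-tagged tau. Templated growth should dominate by a wide margin.

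The straightforward prediction therefore holds. With equal expression, and a scale on which the double-proline control is 0 and unsubstituted tau is 1, expect the buried-site variant close to 0 and the flank variant close to 1.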